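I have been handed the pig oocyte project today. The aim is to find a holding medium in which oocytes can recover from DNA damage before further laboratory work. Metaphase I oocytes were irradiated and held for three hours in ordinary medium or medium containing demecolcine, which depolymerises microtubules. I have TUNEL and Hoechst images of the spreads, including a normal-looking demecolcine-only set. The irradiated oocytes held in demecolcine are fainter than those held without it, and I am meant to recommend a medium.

I need to know whether fainter means fewer breaks here. In mouse oocytes, recovering from damage in nocodazole disorganises bivalents, and TUNEL drops although damage persists. The enzyme is thought to lose access, though that is an inference. My species, drug and source of damage all differ, so I should treat this as a possibility to test.

The demecolcine-only set gives me little comfort, as the disorganisation takes damage plus spindle loss. The images that matter are those of irradiated oocytes after holding. I will score their bivalent shape blind, against untreated pig spreads, and set the intensity comparison aside if the media differ.

Next I need unirradiated, just-irradiated and recovered oocytes in each medium, divided between TUNEL and alkaline comets. Comets use lysed cells and do not rely on a labelling enzyme. For both assays I will work out (recovered − unirradiated)/(just-irradiated − unirradiated) in every replicate.

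If comets also favour demecolcine, I can credit it with better repair. If tails persist while bivalents look disordered, TUNEL has missed damage. My recommendation will wait for that answer.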